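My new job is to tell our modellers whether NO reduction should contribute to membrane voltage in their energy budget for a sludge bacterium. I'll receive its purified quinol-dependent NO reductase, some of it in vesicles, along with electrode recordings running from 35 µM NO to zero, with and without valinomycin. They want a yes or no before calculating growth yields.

A quick ratio of starting slopes could strike a real energy source from the model. In one enzyme of this class, NO above about 20 µM clearly inhibits uncoupled vesicles but not coupled ones, shrinking the apparent stimulation. I need to see whether ours speeds up as NO falls. I'll find the concentration where it peaks and divide the uncoupled slope by the coupled slope there.

Can I keep the valinomycin recordings? Thin evidence says it slows that other enzyme in detergent, unlike CCCP. Yet the two give similar ratios in vesicles, so I can't assume anything is hidden. I'll test both at working doses on our solubilised protein, beside untreated and solvent controls. If only CCCP leaves the rate alone, I'll request new recordings with it. Scaling up the old ratio by the detergent loss could inflate it.

I'll answer yes if the ratio stays above 1 on repetition and with a second donor, while non-electrogenic cytochrome c-dependent reductase shows no stimulation with a shared donor at similar turnover. I'll answer no only for a ratio near 1 at low NO, with a harmless ionophore, in demonstrably tight vesicles.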